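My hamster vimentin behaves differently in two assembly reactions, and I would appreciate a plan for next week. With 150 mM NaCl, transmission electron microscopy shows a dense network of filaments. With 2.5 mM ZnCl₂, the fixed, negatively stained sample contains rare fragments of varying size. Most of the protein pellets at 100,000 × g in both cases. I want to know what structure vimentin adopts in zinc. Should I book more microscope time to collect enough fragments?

Run the zinc reaction on a microscope slide and image it right there, with no washing. A full pellet alongside sparse grids suggests that the fragments represent little of your protein. Zinc makes bundles far larger than single filaments, and more time on the same grids is unlikely to reveal them.

Start with 10 µM vimentin in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT. Pipette 5 µL onto the glass, stir in 5 µL of 5 mM ZnCl₂, and lower a coverslip. After about 15 minutes at room temperature, with the sample still wet, look for long fibres by differential interference contrast, beginning at low magnification.

Alongside it, set up zinc without protein, protein without salt, and protein in NaCl. Expect the NaCl slide to look blank, since those filaments still need electron microscopy.

Next, verify the fibres by confocal fluorescence, using FITC-labelled and unlabelled vimentin at 1:4. The images will show overall bundle shape, but cannot establish internal packing or whether such bundles exist at cellular zinc levels.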